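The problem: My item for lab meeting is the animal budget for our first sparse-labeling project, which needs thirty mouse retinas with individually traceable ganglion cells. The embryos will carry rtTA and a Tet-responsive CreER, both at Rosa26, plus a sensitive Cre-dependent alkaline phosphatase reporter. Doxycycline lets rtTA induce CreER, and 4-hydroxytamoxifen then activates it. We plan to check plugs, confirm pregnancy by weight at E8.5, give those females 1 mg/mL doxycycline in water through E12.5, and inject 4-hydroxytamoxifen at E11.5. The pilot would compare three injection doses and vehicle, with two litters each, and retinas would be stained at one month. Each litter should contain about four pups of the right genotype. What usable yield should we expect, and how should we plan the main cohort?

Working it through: On paper, eight litters give 32 suitable pups and 64 retinas, with 16 retinas at each dose. If one dose gives traceable cells, two further litters would roughly complete the project. That arithmetic assumes that the pups survive and that CreER is available when the injection arrives.

Background recombination could crowd a sensitive reporter, but two layers of drug control should suppress it, and the vehicle arm measures it. Injection at E11.5 is not too early, since marked progenitors can produce ganglion cells, although labeling may come in clones. Four days of doxycycline should normally allow induction, with three preceding the injection.

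The less visible question is whether the promoter remains inducible by E8.5. From general knowledge of Tet systems, idle responsive promoters can become silenced, particularly in neural tissue, and Rosa26 placement does not guarantee protection. Extensive DNA methylation is established around implantation, before this schedule supplies any doxycycline. Silencing in this line is a risk, not an established fact, but it would affect every pilot arm. Retinas could be blank or erratically labeled at all doses, and more 4-hydroxytamoxifen would not help.

Waiting for weight gain only spares some nonpregnant females their medicated water. Starting at the plug may keep the promoter active through that period, and any extra labeling can be offset by a lower injection dose, which the pilot already explores.

Survival is the other real concern. Tamoxifen compounds given in pregnancy can cause fetal loss and failed delivery, so a one-month endpoint calls for timed foster mothers and readiness for cesarean rescue.

A reasonable budgeting guess is that half the retinas at the best dose will be usable after losses and variable labeling, or about four per treated litter. Confidence in that figure is low, and the original schedule could yield almost none. The pilot should therefore run with doxycycline from plug detection through E12.5 and fosters available, with about eight retinas expected from its best arm. Six further litters should be provisionally budgeted, and bred only after the pilot staining establishes the actual yield.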